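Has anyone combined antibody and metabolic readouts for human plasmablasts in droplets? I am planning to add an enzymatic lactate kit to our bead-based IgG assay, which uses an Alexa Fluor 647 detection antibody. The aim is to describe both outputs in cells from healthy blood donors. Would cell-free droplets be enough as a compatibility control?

No, you need live cells. With mouse splenic B cells and Sigma MAK064, this dye fades in many occupied droplets while empty ones stay bright, so check your system.

Image cells with kit, cells without, and cell-free kit plus lactate, including your most activated samples. Stability throughout lets you proceed. Cell-free fading means trying another dye or kit and retesting.

If only cells with kit fade, flag whole-droplet percentage losses above the occupied, kit-free median plus three standard deviations. Discarding them can bias lactate downward, so keep them, mark their IgG unmeasurable, and measure population IgG without kit.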